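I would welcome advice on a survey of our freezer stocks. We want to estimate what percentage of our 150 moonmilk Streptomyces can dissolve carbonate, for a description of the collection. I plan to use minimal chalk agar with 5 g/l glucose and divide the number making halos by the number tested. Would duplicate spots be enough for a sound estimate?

Duplicates are fine, but change the medium. Glucose blocks clearing by many moonmilk Streptomyces on minimal agar, so your percentage could come out near a third of the sugar-free figure, however well you replicate. Make your primary plate minimal agar with 2 g/l CaCO₃ and no added sugar, and count halos after 4 weeks at 28°C. Since you want a total, keep the glucose recipe as a second plate for the tenth or so that clear only there. Report the sugar-free percentage and the percentage positive on either plate.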